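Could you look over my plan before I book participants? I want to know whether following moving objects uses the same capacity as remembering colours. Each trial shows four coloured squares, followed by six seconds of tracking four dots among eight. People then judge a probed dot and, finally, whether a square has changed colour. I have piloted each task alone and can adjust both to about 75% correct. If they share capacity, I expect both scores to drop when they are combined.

Change the timing first. With tracking inside the retention interval, people may favour the dots and let memory absorb the loss. Tracking can then look independent, despite your calibration and despite being answered first.

Present the colours and target cues together for about 1.2 seconds. After the motion, display both probes simultaneously, and only then ask one randomly chosen question. Compare each task with its single-task baseline on identical displays.

Support for this comes from small samples, so inspect each participant. Mutual costs could also arise during encoding, so they won't establish shared storage.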